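Antithrombin staining is meant to show whether cells carry 3-O-sulfate on their heparan sulfate chains. However, antithrombin binds only particular motifs containing that group. Deleting one sulfating enzyme can erase the stain while leaving most 3-O-sulfate in place. In general, losing the recognisable form of something can pass for losing the thing itself.

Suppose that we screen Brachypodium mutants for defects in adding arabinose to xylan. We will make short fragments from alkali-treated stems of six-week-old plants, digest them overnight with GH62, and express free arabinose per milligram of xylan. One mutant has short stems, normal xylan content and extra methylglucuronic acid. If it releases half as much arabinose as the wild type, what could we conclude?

A single selective readout is being used across samples whose chemistry differs. Such a readout falls either when the target disappears or when it takes a less recognisable form.

| Role | Heparan sulfate | Xylan |
|---|---|---|
| Detector | Antithrombin | GH62 |
| Seen | Certain sulfated motifs | Isolated arabinose |
| Liable to be missed | Other motifs | Arabinose beside another branch |
| Tempting claim | The sulfate is gone | Less arabinose is attached |

Extra acidic branches could give more arabinoses a neighbour, so we could conclude only that less is accessible to GH62.

Remember that arabinose or methylglucuronic acid on the next xylose can stop GH62 from removing an arabinose, even in a long digest with excess enzyme, whereas GH51 can remove it. Since laboratories report differing results, verify this with isolated and adjacent standards. Then digest separate aliquots of both genotypes with each enzyme. A gap that closes with GH51 suggests crowding. One that persists suggests missing or capped arabinose. Establish the branch positions by tandem mass spectrometry or NMR before naming the defect.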